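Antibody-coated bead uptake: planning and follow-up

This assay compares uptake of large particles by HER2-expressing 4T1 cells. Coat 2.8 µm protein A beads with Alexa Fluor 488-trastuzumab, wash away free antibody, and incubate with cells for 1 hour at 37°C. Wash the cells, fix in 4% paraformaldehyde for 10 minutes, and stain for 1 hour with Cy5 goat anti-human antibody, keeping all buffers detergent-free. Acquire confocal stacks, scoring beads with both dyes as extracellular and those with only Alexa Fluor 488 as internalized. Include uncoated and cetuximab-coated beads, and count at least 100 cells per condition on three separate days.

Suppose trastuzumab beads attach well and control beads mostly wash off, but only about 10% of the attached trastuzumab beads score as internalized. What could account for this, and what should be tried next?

The controls tell me attachment is specific, so I am looking at the step after binding. A 2.8 µm bead is over twenty times wider than a clathrin vesicle and needs about 25 µm² of membrane. That is only a few percent of the cell surface, so membrane should not run out, but wrapping requires actin remodelling. 4T1 cells are not professional phagocytes, and HER2 internalizes slowly. Settling at roughly 1 to 3 µm per second could also use 15 to 50 minutes of the hour in 3 mm of medium.

Could the stain undercount uptake? Paraformaldehyde can make some membranes leaky, letting Cy5 antibody reach internal beads. Turning a true 50% into 10% would require access to four fifths of them, which seems unlikely after brief, detergent-free fixation. Staining live cells on ice before fixing would check this.

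I think the 10% most likely reflects slow, inefficient engulfment, with partly wrapped beads correctly scoring as outside. Next I would spin the beads onto the cells, wash, and chase for 1, 4 and 8 hours, with 4°C and cytochalasin D controls. I would also compare beads of 1 µm or less. A rise with time would indicate slow uptake, while improvement only with smaller beads would indicate a size limit.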